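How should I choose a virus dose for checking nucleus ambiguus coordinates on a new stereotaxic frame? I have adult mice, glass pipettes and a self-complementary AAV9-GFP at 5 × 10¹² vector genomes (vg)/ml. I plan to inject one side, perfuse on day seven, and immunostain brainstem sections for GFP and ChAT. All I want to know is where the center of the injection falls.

Many would fear weak expression so early, but a self-complementary vector with immunostaining should show the cell bodies. More notable is that you are dosing a region essential to life, where a delayed reaction can remove animals that seemed fully recovered. AAV in the ventrolateral medulla reportedly causes sudden, unexplained toxicity after two to three weeks. That is why month-long cardiac tracing uses AAV9-CAG reporters diluted about tenfold, to 1–2 × 10¹² vg/ml, with 50 nl at each of three sites.

To spoil an experiment, however, that decline has to come before tissue collection. Your stock might well cause it eventually, but your brains will be fixed on day seven, and the position of the deposit is settled at surgery. Use the stock as supplied, inject a single 50 nl spot, wait five minutes before withdrawing, and compare its center with the ChAT-positive nucleus.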